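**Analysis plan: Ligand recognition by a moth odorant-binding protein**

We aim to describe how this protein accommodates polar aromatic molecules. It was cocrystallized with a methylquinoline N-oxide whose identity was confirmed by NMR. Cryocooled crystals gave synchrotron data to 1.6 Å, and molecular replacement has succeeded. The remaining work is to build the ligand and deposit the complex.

The natural first move is to fit the supplied molecule, but its restraints could conceal oxygen migration from nitrogen to carbon. This may occur during collection, although its frequency is unknown and its cause unproven. We will therefore calculate a difference map before placing any ligand or pocket waters, orient the ring by its outline and methyl group, and identify the atom bearing oxygen. If migration is plausible, we will refine the N-oxide and 2-quinolone identically under separate restraints, comparing local residual peaks. We will deposit whichever the density supports and report the starting compound. Unresolved density will be modeled as the N-oxide, marked uncertain.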